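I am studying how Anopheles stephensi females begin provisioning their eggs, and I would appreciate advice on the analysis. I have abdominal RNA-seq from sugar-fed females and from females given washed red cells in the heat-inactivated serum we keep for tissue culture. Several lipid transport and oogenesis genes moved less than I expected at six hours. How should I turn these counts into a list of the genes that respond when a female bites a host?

The usual first move is to test fed against sugar and label the hits blood-responsive. That describes only your processed meal. Heating the serum can alter lipid and oogenesis gene expression in Aedes albopictus, and your species needs its own check.

Obtain unheated serum, treat half at 56°C for 30 minutes, and combine each portion 1:1 with the same washed cells. Feed both alongside sugar and sample at six hours. Build your list from unheated versus sugar, and use unheated versus heated to see what heating changed. Until then, name the heated serum in your conclusions.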